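When you conjugate a tetQ shuttle plasmid from *E. coli* into *Flavobacterium psychrophilum*, counting colonies on tetracycline is an unsafe measure of transfer. The week's wait seems normal for a slow grower, but tetracycline-TYES plates can yield hundreds of false-positive recipient colonies by days 6–7, even when the donor carries no plasmid. Real transconjugants may be among the colonies from a plasmid mating, but the count cannot tell you.

Select with gentamicin instead. This costs one cloning step, largely prevents the background, and gives real transconjugants in about 3–4 days.

1. Replace the tetQ coding sequence of pCP23 with the gentamicin marker from pZXL5 by Gibson assembly, keeping the expression signals. Verify the construct by sequencing.
2. Transform a diaminopimelic acid-dependent donor, selecting with 100 µg/mL ampicillin and supplying 0.3 mM diaminopimelic acid.
3. Set up your usual mating, with 48 hours on TYES agar at 20°C as a workable starting point. Run a parallel mating with the same donor lacking the plasmid.
4. Scrape each mating into 1 mL TYES. Plate both at the same density on TYES with 10 µg/mL gentamicin, omitting diaminopimelic acid to remove the donor.
5. Incubate for 3–5 days at 18°C. Expect a blank control, and confirm clones from the plasmid mating by plasmid extraction.

Why recipients grow on tetracycline is unknown, although the growth does not require plasmid transfer. Neither the marker swap nor the control depends on knowing the cause.

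If your system differs or you must keep tetQ, plate a plasmid-free mating beside the real one at the same density and watch for at least 7 days. A blank control lets you keep your selection and confirm clones as usual, while growth calls for gentamicin or, where tetQ is essential, a tetracycline titration as the first thing to try, though no dose is known to remove the background.

This behavior is established for recipient THCO2-90 with donor MFDpir on TYES at 18°C. Other strains, other *Flavobacterium* species and other media are untested, so treat tetracycline counts there as unverified until the control is blank.

By default, use the gentamicin vector for *F. psychrophilum* conjugations, include a plasmid-free donor mating, and confirm the plasmid before calling a colony a transconjugant.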